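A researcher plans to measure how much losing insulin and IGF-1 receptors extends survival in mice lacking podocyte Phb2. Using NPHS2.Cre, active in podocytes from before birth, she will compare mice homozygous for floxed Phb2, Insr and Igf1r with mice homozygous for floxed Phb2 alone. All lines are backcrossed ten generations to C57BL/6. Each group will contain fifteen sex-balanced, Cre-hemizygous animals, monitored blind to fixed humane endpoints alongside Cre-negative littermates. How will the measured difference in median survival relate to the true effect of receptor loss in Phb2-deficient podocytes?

If this comparison gave a false answer, the likeliest hidden step would be recombination, which neither tail genotyping nor Cre-negative littermates can reveal. The triple mutants have six floxed alleles rather than two. If that left more podocytes with intact Phb2, longer survival could be wrongly credited to receptor loss.

For that to matter, the extra sites would have to spare a substantial share of podocytes or appreciably delay deletion. Cre, however, is a catalyst that is continually produced, and four more alleles are a tiny additional load. NPHS2.Cre stays active in these long-lived cells, so an allele missed initially remains available for excision. Podocytes also barely divide, so rare escapers cannot repopulate the glomerulus. With the same Phb2 allele and Cre dose in both groups, a difference large enough to mimic meaningful rescue is unlikely. Staining for podocyte PHB2 in young animals would confirm this.

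Another consideration is that podocytes need insulin and IGF-1 signalling, so losing both receptors may itself cause injury and limit any rescue. That belongs to the net effect she is measuring, though. Receptor-only knockouts would help explain the result, but their absence doesn't bias this comparison.

The measured difference in median survival should therefore be a fair estimate of the true net effect of receptor loss in Phb2-deficient podocytes, expressed as time to humane endpoint. It will carry the sampling uncertainty of fifteen animals per group, but there is no good reason to expect systematic inflation from Cre being spread across three genes.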